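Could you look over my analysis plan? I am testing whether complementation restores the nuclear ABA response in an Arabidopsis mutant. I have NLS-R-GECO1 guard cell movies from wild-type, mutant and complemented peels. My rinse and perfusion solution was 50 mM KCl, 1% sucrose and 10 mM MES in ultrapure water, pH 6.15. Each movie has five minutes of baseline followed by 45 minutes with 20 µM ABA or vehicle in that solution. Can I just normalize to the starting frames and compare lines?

Go ahead and normalize each trace as (F − F₀)/F₀, taking F₀ from its five-minute baseline mean. I would only question that reference on buffer grounds if you had imaged with added calcium. Even 20 µM CaCl₂ can keep nuclei fluctuating and make a weak mutant look normal. Your solution has none added, so you have no reason to repeat the recordings in another buffer. Score peaks that climb and drop by 0.5 or more, checking against your noise, and calculate trapezoidal areas. Then compare the three lines alongside their vehicle controls.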